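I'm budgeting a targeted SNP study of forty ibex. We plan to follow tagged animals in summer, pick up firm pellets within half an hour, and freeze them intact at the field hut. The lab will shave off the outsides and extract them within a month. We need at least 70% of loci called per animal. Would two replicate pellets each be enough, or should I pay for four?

That number depends on how well each pellet performs, and you are proposing to carve a very thin, useful layer off a large, useless core. In such cases the knife probably collects only part of the layer and dilutes it with core, while a rinse can sweep the exterior and leave the rest. Repeating the cut repeats the handicap.

Ibex cells are your layer, and plant residue with its inhibitors is the core. With koalas, freezing and shaving typically calls only about a third of loci, whereas washing calls over four fifths. I can't promise those figures for ibex, but I suspect that you could buy four replicates and still lose animals at your threshold.

Choose the preparation before the replicate count. Take several fresh pellets from each of a few ibex, and treat half as planned. Shake each of the others, on the spot, in a wide tube containing your kit's starting volume of lysis buffer, keeping the pellet intact. Remove it, freeze the wash at −20°C, and extract only the liquid. Compare the share of samples reaching 70%, the worst samples, and genotype agreement within animals. If washing wins, as I suspect it will, adopt it and set the number of replicates from its failure and disagreement rates.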